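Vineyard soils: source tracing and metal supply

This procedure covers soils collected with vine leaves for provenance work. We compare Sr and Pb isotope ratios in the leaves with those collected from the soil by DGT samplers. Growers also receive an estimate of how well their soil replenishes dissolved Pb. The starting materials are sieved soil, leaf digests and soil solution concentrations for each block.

1. Deploy TK100 samplers for Sr and isotope ratios, because Chelex retains Sr poorly.
2. Deploy Chelex alongside for Pb supply. TK100 trades protons for cations and appears to strip Pb from soil, raising readings some three to ten times, most where buffering is weak.
3. Give growers R, the Chelex DGT concentration divided by the soil solution concentration. The TK100 excess depends on the soil, so no standard conversion works.
4. Compare Pb isotope ratios between resins wherever Pb sources are mixed, because agreement is established only for isotopically uniform soils.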